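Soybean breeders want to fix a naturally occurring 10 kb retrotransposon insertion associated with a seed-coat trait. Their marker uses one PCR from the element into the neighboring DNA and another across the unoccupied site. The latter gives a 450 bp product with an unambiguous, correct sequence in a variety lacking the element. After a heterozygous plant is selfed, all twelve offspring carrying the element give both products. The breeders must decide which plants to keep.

What a primer pair amplifies depends on which templates are competing for it. Most soybean genes have duplicates, and an imperfectly matched duplicate may amplify detectably only when no intact target remains.

**1. Do the two bands establish that these plants are heterozygous?**

They do not. Two inserted alleles are both too long to copy, leaving a duplicate free to supply a band near 450 bp. Neither the element-free variety nor a water blank tests that condition. Moreover, disomic inheritance should make one carrier in three homozygous. The chance of finding none is (2/3)^12, below 1%, so the calls must stay provisional.

**2. How can the breeders find the real genotypes?**

They should align the locus with its homeologs and paralogs, checking that the primers' 3' ends sit on distinguishing bases and that other differences lie between them. They should also attempt both element junctions and note any failure.

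The essential step is then to sequence the 450 bp product from the twelve plants themselves. Each read is compared with every related copy and with the genomic stretch of the junction product. Agreement with the target supports heterozygosity. Consistent agreement with a duplicate points to a homozygote.

**3. What follows from each outcome?**

Off-target reads call for new primers with more 3' mismatches to the duplicates, placed farther apart if needed. The band should vanish in suspected homozygotes and persist in heterozygous siblings. A confirmed homozygote that gives no band becomes the negative control and makes further sequencing unnecessary.

On-target reads without any homozygotes put the insertion allele under suspicion. An associated lethal deletion or rearrangement could be responsible, but even a failed junction is only a weak clue. The breeders should prefer another allele, if available, and stop assuming Mendelian segregation.

They can verify an important plant by junction PCR on about 16 unselected selfed progeny. A normal heterozygote has a 99% chance of producing at least one negative, while a homozygote produces none.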